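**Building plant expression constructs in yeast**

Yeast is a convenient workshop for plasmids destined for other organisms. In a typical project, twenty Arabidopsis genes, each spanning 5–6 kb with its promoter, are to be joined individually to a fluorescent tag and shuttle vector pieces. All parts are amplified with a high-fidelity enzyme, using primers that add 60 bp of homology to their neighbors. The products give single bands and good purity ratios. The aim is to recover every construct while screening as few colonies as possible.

Success depends on the tips of each molecule, which neither measurement examines. Products above roughly 3–4 kb can have incomplete ends, and a 6 kb gene missing an entire overlap is only 1% short. Yeast can circularize the marker and origin without the gene, probably by end joining, so colonies still appear. Such omissions can spoil more clones than polymerase errors do. The ends should therefore be tested before transformation.

1. For each fragment, design two inward-facing primers of about 20 nucleotides that match the outermost bases of its overlaps. This placement is essential. Primers farther in would miss the loss, and the original tailed primers would replace the lost sequence.
2. Purify and dilute the fragment, then use it as template. Include a no-template reaction and, where one exists, a correctly assembled plasmid containing the same primer sites.
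3. Suspect incomplete ends when the plasmid yields a product and the fragment does not. When neither does, troubleshoot the reaction. A product establishes only that some molecules are complete.
4. Remake a failing fragment from the original template with a different polymerase, and test it again. PrimeSTAR GXL is a sensible starting point, even if its stated error rate is higher. Do this before lengthening primers or dividing the gene. Fragments that passed can be kept.
5. Transform about 50 fmol of each verified fragment.
6. Run PCR across every junction and calculate the proportion of screened colonies that are correct. Some incomplete plasmids will remain, but repeated absence of both junctions around one part marks it for remaking.
7. Sequence each construct before using it in plants.

The evidence for end loss is narrow and indirect, and its mechanism is unknown. Its importance for a particular gene can be checked by assembling the old and new preparations side by side. Where only one easily screened clone is needed, picking extra colonies may be quicker.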